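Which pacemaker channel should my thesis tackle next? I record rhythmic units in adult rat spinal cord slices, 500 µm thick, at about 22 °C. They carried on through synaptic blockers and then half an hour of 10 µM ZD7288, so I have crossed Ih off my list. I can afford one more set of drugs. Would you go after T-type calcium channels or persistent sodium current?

Rerun ZD7288 for a full 90 minutes, comparing firing in the closing five with firing in synaptic blockers alone. Ih is still a candidate. Near-total block can require 70–90 minutes in thick, unheated slices, and whatever current survives at half an hour may sustain the rhythm.

That range is based on sparse data, so ideally voltage-clamp a few cells at your own depth, temperature and flow. Track the fraction of Ih lost, and let its plateau near 100% set your exposure. Choose new drugs after seeing which units keep going then.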